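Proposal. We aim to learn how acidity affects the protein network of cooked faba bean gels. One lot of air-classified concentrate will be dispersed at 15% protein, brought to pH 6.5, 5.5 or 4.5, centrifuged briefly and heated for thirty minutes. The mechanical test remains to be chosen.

Review. Variable starch content would trouble most readers, but a single lot removes that concern. More important is that the treatment may change how intact a specimen is, as well as its material. Any test that blends two such qualities can pass one off as the other. Habitat scores from combined maps blend vegetation cover with agreement among the maps, so poorly mapped forest looks sparse.

Crushing a gel blends network strength with freedom from holes. Acid can produce a soft gel before cooking, which retains air during centrifugation, and heat then grows the bubbles into voids. These would probably depress hardness at low pH and suggest a weakened network.

Make small-strain storage modulus your primary measure, at 1 rad/s with a roughened plate. Compress matching cores and photograph cross-sections at each pH. Attribute softening to the network only if the modulus falls too and the sections show no voids.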